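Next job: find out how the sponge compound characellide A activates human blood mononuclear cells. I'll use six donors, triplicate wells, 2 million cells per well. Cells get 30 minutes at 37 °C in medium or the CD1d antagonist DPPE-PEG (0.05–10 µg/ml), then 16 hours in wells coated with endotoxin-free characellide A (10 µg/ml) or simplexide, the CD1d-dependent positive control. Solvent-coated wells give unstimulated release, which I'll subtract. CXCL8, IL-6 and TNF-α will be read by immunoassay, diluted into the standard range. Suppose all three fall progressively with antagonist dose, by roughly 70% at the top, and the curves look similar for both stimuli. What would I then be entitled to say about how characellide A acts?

My first question is whether DPPE-PEG could lower all three cytokines without acting through CD1d. Injury or membrane disturbance would suppress both stimuli, so matching curves alone cannot exclude that. But the top dose is only roughly 4 µM, assuming the usual PEG size, and PEGylated phospholipids are generally well tolerated at that level. Disabling enough cells to remove 70% of the response seems unlikely, particularly with inhibition developing at lower doses. A viability reading and a CD1d-independent stimulus would confirm this cheaply.

I also wonder whether the antagonist could sequester the coated glycolipids. At the top dose it has fewer molecules than characellide A, and fewer still down the curve, so I think competition for CD1d is the more economical explanation.

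I would be entitled to say that characellide A induces CXCL8, IL-6 and TNF-α in a manner sensitive to CD1d antagonism, resembling simplexide, which supports a largely CD1d-dependent mechanism. I would not yet claim direct binding to CD1d or activation of natural killer T cells, and the remaining 30% could simply reflect incomplete blockade. An anti-CD1d antibody or CD1d knockdown would provide independent confirmation.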